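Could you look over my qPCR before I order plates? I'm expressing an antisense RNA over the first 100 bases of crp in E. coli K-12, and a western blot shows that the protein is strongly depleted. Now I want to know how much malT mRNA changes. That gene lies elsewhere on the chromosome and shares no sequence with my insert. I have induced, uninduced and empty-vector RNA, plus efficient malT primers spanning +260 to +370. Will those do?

Keep your existing primers and run a standard relative quantification. Position becomes a concern when you measure the very transcript that an antisense binds, because the paired site can be lost while downstream RNA remains. That behaviour has not been seen consistently, so if you ever quantify crp RNA, check a boundary-straddling amplicon against a downstream one.

Your malT message is a separate transcript with no pairing site. Losing CRP should alter its transcription, which an ordinary internal amplicon reports well, and your blot already establishes the knockdown.

Treat the RNA with DNase, make random-primed cDNA, and run biological replicates with no-template and no-reverse-transcriptase controls. Verify that your reference gene is stable, since CRP affects many genes and growth itself. For each sample, take malT Ct minus reference Ct. Subtract the uninduced value from the induced value to get ΔΔCt, and report 2^(−ΔΔCt). Repeat the calculation for the empty-vector cultures to see whether the inducer alone has any effect.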